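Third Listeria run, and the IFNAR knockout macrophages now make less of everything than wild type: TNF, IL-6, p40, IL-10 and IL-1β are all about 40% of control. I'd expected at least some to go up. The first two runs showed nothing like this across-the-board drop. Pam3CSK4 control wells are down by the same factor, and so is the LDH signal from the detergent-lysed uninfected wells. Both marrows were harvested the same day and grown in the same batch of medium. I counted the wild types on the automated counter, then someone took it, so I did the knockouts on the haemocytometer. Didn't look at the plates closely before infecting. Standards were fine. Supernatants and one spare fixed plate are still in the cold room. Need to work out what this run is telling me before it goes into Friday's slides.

Most likely I plated fewer knockout cells. LDH from lysed uninfected wells tracks cell number, and it's down by the same factor as every cytokine and the Pam3CSK4 response. The two counting methods are the obvious cause, with poorer attachment or survival a distant second.

1. I'll stain the spare plate with DAPI and count nuclei. About 40% of wild type would confirm the shortfall.
2. I'll count one suspension both ways, checking my dilution arithmetic. If they agree, attachment becomes more suspect.
3. Next run, I'll use one counter and inspect the wells before infecting.

Normalising to LDH won't rescue this, because the same inoculum gave the knockouts roughly 2.5 times the MOI. Friday's slides get the first two runs, with this one noted as excluded for unequal cell numbers.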